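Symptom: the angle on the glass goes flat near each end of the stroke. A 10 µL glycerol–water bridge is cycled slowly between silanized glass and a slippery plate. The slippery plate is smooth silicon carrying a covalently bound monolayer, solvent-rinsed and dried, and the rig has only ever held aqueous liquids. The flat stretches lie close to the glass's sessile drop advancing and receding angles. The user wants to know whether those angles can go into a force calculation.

Use the dry advancing and receding angles as the limits for the glass. The flat stretches are the ordinary sign of a contact line that has started to move.

Those limits can fail when the opposite plate is infused with oil. The oil can cloak the bridge, reach the glass and form a pinning ridge, roughly doubling the angle range and removing the plateaus. Here the slippery coating is bound to its plate and there is no free oil to travel, so the usual analysis applies.

1. Extract the angle and contact radius at both plates in every frame, measuring angles through the liquid.
2. Label the glass contact line as advancing when its radius grows, receding when it shrinks, and pinned when it stays constant.
3. Average the angles over the advancing and receding stretches separately. Their difference is the contact angle hysteresis, which should be close to the sessile drop value.
4. In the calculation, hold the angle at the appropriate limit while the line moves. After each reversal, hold the radius fixed and let the angle change until it reaches the other limit. Treat the slippery plate in the same way, with its own two angles.
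5. Measure the surface tension γ of the glycerol–water mixture by pendant drop, and use it directly.
6. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂). Here R and θ are the contact radius and angle at the glass, and R₁ and R₂ are the signed principal radii of curvature there. A negative value means attraction.
7. Compare the result with a force sensor at that plate. If they disagree, check the sensor zero, image scale, baseline position and evaporation.

The plateaus need no repair, and the force calculation can go ahead.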